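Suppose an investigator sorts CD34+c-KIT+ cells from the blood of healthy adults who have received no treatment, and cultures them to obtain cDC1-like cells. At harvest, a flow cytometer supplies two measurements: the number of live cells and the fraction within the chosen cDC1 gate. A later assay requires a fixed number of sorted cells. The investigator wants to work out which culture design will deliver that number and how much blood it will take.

A hasty calculation would borrow its expansion factor from cord blood protocols and could greatly overstate the harvest. To see why, write the harvest as H = N × E × F × R, where N is starting progenitors, E is live expansion, F is the gated fraction and R is sorting recovery.

N is small, around 15,000 per 100 million mononuclear cells, and R cannot exceed one. The gain must therefore come from E and F.

Cytokine pre-expansion is supposed to raise E, but non-mobilized progenitors can fail to multiply without feeders. They should therefore meet stroma immediately. They also grow poorly on OP9-only stroma, so substitute human bone marrow mesenchymal stromal cells (MSCs) for parental OP9. MSCs presumably support growth, while retaining OP9-hDLL1 preserves the Notch signal. This substitution lifts E about tenfold, to around 100, and raises F too.

The amounts cannot be derived and are simply working conditions. Lift feeders with 0.05% trypsin, then irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy. Put 2,250 and 750, respectively, into each round-bottom 96-well in IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol. Rinse gently 24 hours later and introduce 1,000 CD3−CD19−CD34+c-KIT+ cells. Provide 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Exchange half the medium, cytokines included, every six to seven days until harvest at days 14 to 21.

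F depends on the gate. CD141 alone inflates it with monocytic cells, and XCR1+CLEC9A+ cells are only a subset of the broad cDC1-like population.

Because laboratories disagree and the advantage may not be universal, measure E, F and R yourself on both stromata at several harvest days. Then N = H/(E × F × R), requiring N/1,000 wells and roughly N/15,000 × 100 million mononuclear cells.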